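A soil ecologist would assume that filling two soils to the same percentage of their water capacity makes them equally moist for earthworms. From my reading, it doesn't. The percentage that suits artificial soil can leave natural soil too dry, since fine pores withhold water.

Chemists make a similar slip when timing how fast one DNA strand displaces another. If the partner strand is peptide nucleic acid, a synthetic mimic, all-DNA rules overestimate speed tenfold or more, probably partly because stronger pairs must break. Both rules smuggle in properties of their original material.

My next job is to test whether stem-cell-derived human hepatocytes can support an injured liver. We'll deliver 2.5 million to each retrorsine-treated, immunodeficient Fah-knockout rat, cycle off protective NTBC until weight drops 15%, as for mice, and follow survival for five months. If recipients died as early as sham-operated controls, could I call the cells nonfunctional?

I too would be importing a rule along with its hidden assumptions. Weight, like percentage moisture, stands in for what matters, and the mouse supplies my expected rate, as DNA does for the chemists. Rats survive withdrawal for only about ten days, whereas grafts grow over months. Both groups could die from late rescue, however good my cells were.

Since weight doesn't reliably track liver injury in these rats, I need preset rescue dates. I'll check seven days at 0.2 mg/L and four at 5 mg/L in untransplanted animals, then begin that cycle a week before transplantation. I won't push selection with nine-day phases, which kill around half. Illness or weight loss can bring rescue forward, but nothing will delay it.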